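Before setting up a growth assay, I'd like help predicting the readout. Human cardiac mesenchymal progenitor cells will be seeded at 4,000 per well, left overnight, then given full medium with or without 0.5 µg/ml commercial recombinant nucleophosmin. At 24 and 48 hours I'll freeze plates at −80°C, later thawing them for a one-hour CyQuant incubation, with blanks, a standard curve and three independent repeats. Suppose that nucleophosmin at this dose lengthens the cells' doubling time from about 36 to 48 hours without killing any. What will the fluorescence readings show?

CyQuant reports nucleic acid content, and so approximately cell number, which means a slower doubling time appears as a modest gap that widens with time. Purchased protein also brings storage buffer and possibly contaminants such as endotoxin, which could affect growth. That would matter when assigning a cause to an unexplained effect, but here you have specified that nucleophosmin slows doubling to 48 hours, and the dye will report that slowing the same way whatever its mechanism. The prediction follows from the growth rates.

Taking the number of cells at treatment as 1, controls will reach about 1.59 at 24 hours and 2.52 at 48 hours. Treated cells will reach about 1.41 and 2.00. If roughly 4,000 cells are present at treatment, that means about 6,300 versus 5,700 cells, followed by 10,100 versus 8,000. Overnight growth would raise all these counts without changing the ratios, provided the wells stay subconfluent. These numbers sit comfortably within the assay's usual linear range, and freezing is a normal part of lysis that both groups share.

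Blank-subtracted fluorescence will therefore rise in both groups, with treated wells reading roughly 11% below controls at 24 hours and 21% below at 48 hours. The early gap may be hard to distinguish from well-to-well scatter with three repeats, while the 48-hour difference should be clearer.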